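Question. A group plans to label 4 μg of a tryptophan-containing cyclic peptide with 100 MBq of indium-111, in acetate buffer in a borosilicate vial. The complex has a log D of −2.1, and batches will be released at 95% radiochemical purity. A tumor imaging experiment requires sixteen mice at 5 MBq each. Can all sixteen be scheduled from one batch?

Model answer. The schedule assumes that a few micrograms will all come back out of their container. Surfaces bind molecules weakly at many sites, and a small absolute loss can be most of a dilute sample. Chromatographers see something similar when part of an acidic peptide stays in their instrument and emerges in the next run.

Here the vial could take the tracer while the remaining liquid passes its purity test. Sixteen doses need 80 MBq, so even a moderate loss would leave groups incomplete.

A comparable technetium peptide with hydrophobic residues can leave over 80% of its activity on ordinary glass, despite a strongly negative log D. If this one does likewise, only three or four mice could be dosed. Before scheduling, test 5, 15 and 30 μg in silanized vials alongside the original recipe, assaying liquid and emptied vial. Check the carrier level by biodistribution, since moderate amounts can improve tumor uptake while excess reduces it. Then book mice against starting activity × recovery × purity × decay factor.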